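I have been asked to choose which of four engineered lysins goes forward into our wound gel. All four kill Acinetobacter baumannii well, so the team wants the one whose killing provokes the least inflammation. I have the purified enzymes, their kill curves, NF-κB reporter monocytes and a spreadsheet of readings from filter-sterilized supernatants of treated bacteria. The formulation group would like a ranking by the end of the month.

Before I rank anything, I need to know what reached the monocytes. Cationic lysins may bind lipopolysaccharide, peptidoglycan and DNA into aggregates too large for a sterilizing filter, and a clear response can drop to baseline after filtration. The spreadsheet might therefore favor whichever enzyme clumps debris best. The evidence is narrow and the mechanism unproven, so I will measure the loss for each candidate and rank on unfiltered material.

1. I will treat washed bacteria in endotoxin-free buffer, first piloting a dose and time that leave no colonies.
2. I will save some whole lysate, since spinning could remove aggregates too. The rest gets five minutes at 6,000 × g, an unvalidated starting point that I will record.
3. Most of the supernatant stays unfiltered. A matched portion goes through a 0.22 µm membrane for comparison.
4. Live bacteria can kill monocytes, so I will plate 100 µL of every fraction, neutralizing residual lysin, and require no colonies after at least a night at 37°C. That detects about 10 CFU/mL. Growth means repeating with stronger treatment or fewer bacteria.
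5. I will add 20 µL of resuspended sample to about 50,000 monocytes in 180 µL, testing several dilutions in triplicate for 20 hours with antibiotics active against our strain.
6. My controls will be buffer, each lysin alone, untreated culture filtrate and known agonists. I will also check monocyte viability, because a toxic candidate would look quiet.

Fold activation is sample signal divided by vehicle signal. For readings in the linear range, with the unfiltered one clearly above baseline, the share lost is (unfiltered fold − filtered fold) / (unfiltered fold − 1). The same calculation compares whole lysate with supernatant.

If either step costs activity, I will compare all four enzymes using the less processed fraction. The formulation group should wait for that ranking.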